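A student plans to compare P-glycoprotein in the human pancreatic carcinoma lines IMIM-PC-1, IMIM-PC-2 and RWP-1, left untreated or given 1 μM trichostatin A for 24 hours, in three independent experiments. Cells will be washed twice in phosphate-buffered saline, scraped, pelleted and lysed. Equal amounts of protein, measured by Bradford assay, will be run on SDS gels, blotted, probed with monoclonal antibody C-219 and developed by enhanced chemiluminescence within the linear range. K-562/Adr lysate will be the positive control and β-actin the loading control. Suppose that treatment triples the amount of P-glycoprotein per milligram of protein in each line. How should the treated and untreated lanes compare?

With equal protein loaded and detection in the linear range, band intensity should be proportional to the amount of P-glycoprotein per milligram of protein. Could a single monoclonal antibody miss a variant made by these cells? C-219 recognises a short, highly conserved linear sequence present in each of the protein's two nucleotide-binding domains, and both sites are exposed after SDS denaturation. A variant would have to lose both to become invisible, and nothing here suggests such a change, let alone in three separate lines. The antibody should therefore report the increase faithfully.

The K-562/Adr lane will show that detection worked and mark the expected position, at roughly 170 kDa. The β-actin bands should be similar across lanes, so normalising to them will only correct small differences in loading and transfer. Starting intensities may differ between the lines, so each should be compared with its own control.

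In all three lines, the treated lane should show a P-glycoprotein band about three times as intense as the untreated lane.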